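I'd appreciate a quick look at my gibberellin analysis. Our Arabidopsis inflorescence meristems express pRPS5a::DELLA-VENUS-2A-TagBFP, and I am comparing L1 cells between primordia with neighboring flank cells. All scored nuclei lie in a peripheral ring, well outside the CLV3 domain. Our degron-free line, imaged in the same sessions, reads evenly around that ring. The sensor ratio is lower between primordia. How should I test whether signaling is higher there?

You can compare the sensor ratios directly. This reporter design misleads when a comparison includes the meristem center, where VENUS/TagBFP is low even without a degron. Both of your regions are peripheral and your control is flat across them, so no correction is needed.

For each plant, divide the median ratio between primordia by the median in neighboring flank cells. Average those values and bootstrap plants for a confidence interval. If it falls clearly below one, report higher gibberellin signaling between primordia.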